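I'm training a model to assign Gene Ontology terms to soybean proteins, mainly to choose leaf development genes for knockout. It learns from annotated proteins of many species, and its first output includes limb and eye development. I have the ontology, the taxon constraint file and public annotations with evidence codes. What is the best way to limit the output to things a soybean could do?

Use the constraint file to raise questions about individual terms. Pruning whole branches with it would remove valid developmental labels, because some terms that plant curators use fall under, or regulate, processes defined around animals.

1. Seed your allowed list with experimentally supported terms from every green plant, plus terms exclusive to plants. Soybean evidence alone is too thin.
2. Extend it to all ancestors, recording their origins.
3. Investigate each clash with a constraint. Preserve real plant functions regardless of their ancestry. Remove annotations that appear to be predictions coded as manual evidence, then rebuild the ancestors.
4. Move each disallowed prediction up every path to the most specific allowed term. Save the starting label, and treat the results as hypotheses when choosing knockouts.
5. Account for lost experimental annotations, trace lingering animal terms, and add overlooked valid functions, such as seed dehydration, if absent.

Your model still needs training examples for every label it learns. Higher accuracy from this procedure is unproven, so reserve some experimental annotations to test it.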